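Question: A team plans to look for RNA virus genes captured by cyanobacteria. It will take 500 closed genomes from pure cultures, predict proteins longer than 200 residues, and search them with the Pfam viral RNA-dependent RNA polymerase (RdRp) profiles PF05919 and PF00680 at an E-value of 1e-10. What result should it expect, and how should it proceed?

Model answer: The search relies on models whose contents the team knows only by title. A model learns from every sequence supplied to it, so wrongly included relatives become things it detects with confidence.

These profiles have been trained partly on reverse transcriptase (RT) relatives, including group II intron proteins, which many cyanobacteria carry. Hits are therefore likely, and many will probably be RTs, giving a false impression of gene capture. Their share in these genomes has to be measured.

Since a small E-value cannot establish RNA viral origin, the team should draw a tree of each source alignment and identify its groups from characterised members. If RdRps and RTs both appear, it should build a profile for each and score all hits twice. Withheld examples of both enzymes should fall on opposite sides, and will define a near tie. Only hits that clearly favour the RdRp profile should go on to motif and structural validation.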